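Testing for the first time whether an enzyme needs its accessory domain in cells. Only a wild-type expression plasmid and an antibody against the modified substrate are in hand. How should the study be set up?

Set it up as a rescue experiment, comparing wild-type and domain-deleted enzyme in cells lacking the endogenous protein. First check that your antibody's signal falls when you deplete the enzyme and returns with your plasmid, because everything depends on that window.

- Remove the endogenous enzyme with CRISPR, using a pool or two independent clones. If it is essential, use siRNA against the 3′ UTR, provided your plasmid lacks it.
- Delete just the domain, including any tandem copies, cutting at the edges of its AlphaFold-predicted fold. Keep the linkers, which may help bind substrate. Save point mutants for later, since a damaged domain can sometimes impair an enzyme that works without it.
- Make a catalytically dead control. Give all constructs the same small tag so you can compare expression.
- Compare parental cells with depleted cells receiving empty vector, wild type, deletion or dead enzyme, in three independent experiments.
- Blot 24 to 48 hours after transfection for the modification, total substrate, tag and a loading control. You will need a total substrate antibody, and lysis inhibitors that preserve the modification.

Titrate the DNA over about a tenfold range, since overexpression can hide a requirement for a targeting domain. Inducible stable lines are better if transfection is uneven.

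Full rescue at low, matched expression suggests the domain is dispensable for this substrate. If rescue fails, check solubility and localisation, try other boundaries and test activity in vitro to separate misfolding from a real requirement. Then use surface point mutants to probe what the domain binds.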